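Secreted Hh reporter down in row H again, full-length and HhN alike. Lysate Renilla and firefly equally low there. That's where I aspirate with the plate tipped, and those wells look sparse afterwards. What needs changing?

You're almost certainly sucking off cells, so change the aspiration. S2 cells attach loosely, and sparse wells with both lysate signals down fit cell loss.

Spin the plate at about 300 g for 3 to 5 minutes, keep it flat, and remove medium slowly with a multichannel instead of vacuum. Leave the same 30 to 50 µl in each well of a 96-well plate, and refill gently down the wall. If carryover matters, do two partial changes.

Check row H under the microscope before and after. If cells still lift, try concanavalin A coating, checking that secretion is unchanged. Exclude the affected wells from this run, and spread conditions across rows next time.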